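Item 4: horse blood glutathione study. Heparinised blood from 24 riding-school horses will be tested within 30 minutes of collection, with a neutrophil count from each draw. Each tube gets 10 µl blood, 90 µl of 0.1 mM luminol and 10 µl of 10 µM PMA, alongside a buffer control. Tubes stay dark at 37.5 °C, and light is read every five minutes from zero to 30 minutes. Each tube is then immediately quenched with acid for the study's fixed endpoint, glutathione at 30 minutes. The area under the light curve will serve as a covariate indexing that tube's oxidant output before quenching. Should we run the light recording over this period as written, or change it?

What we record is seven light readings per tube, and what we want is an index of the oxidant produced in that tube before its glutathione is fixed. The first link is timing. A PMA response in diluted whole blood could still be climbing at 30 minutes, which would matter if we wanted peak height or total burst capacity. But oxidant that would have been made later cannot affect glutathione already quenched in acid. Recording longer would mean either moving the fixed endpoint or reading a different tube, and both would break the pairing we need.

Next, we could lose something between readings. Five-minute spacing would be poor for a brief receptor-driven flash, but PMA, here at about 0.9 µM, gives a sustained response that develops over minutes. Seven points should capture its area well enough, and the buffer control shows the unstimulated light over the same interval.

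Then we should ask whether light could change without oxidant output changing. Luminol depends on myeloperoxidase, and haemoglobin absorbs some of the emission, so the area is a relative measure. However, every sample has the same elevenfold dilution, and we are only asking for a covariate. Luminol itself reacts with oxidants, but it is at the same concentration throughout, and glutathione comes from the very mixture whose light we read.

Finally, the area combines neutrophil number with activity per cell. That suits us, because the glutathione in a tube is exposed to their combined output, and we have the counts to help interpret differences between horses. Prompt testing and a steady temperature leave little room for handling to drive those differences.

We should run the recording as written, every five minutes from zero to 30 minutes, and quench immediately. I am confident this is the right window, because it covers exactly the exposure that precedes the glutathione measurement.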